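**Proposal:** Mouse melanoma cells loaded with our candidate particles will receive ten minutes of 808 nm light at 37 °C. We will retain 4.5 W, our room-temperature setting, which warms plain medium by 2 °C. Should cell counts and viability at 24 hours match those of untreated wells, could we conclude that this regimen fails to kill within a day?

**Review:** An exposure chosen in the cool is being reused in the warm, where less extra heat is needed to cause injury. That move can lower the power that particle-free cells tolerate three- to fivefold, probably in part because the cell layer gets hotter than the medium. Deaths caused by the beam may then be attributed to particles.

That mistake, however, requires deaths to attribute. You ask about an outcome in which the cells survive in full. Whatever stress the laser adds, beam and particles together would have failed to kill. Your conclusion would stand, but full survival is unlikely at 4.5 W and 37 °C, so first titrate particle-free cells at 37 °C from about 0.5 W, then screen below the first decline with a laser-only control.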